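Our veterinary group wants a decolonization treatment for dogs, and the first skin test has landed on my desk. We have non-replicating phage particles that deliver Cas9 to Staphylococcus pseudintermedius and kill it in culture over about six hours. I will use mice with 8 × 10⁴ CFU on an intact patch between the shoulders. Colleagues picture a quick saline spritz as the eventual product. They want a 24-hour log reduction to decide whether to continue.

I should deliver these particles in a hydrogel and keep the patch moist for at least the six hours they need in culture. A spritz dries in something like 15 minutes. That may allow attachment, but each bacterium still has to manufacture Cas9 and guide RNA, which drying probably shuts down. Even hundreds of particles per cell might leave counts unchanged, and we would abandon a useful candidate.

First, I'll select a sterile aqueous gel without antimicrobial preservatives. It must leave the particles active and must not kill the strain on its own.

Second, I'll rehearse the application and watch how long the skin remains wet. If evaporation or grooming cuts that short, I'll apply a thicker layer or a non-absorbent dressing to all groups. Any dressing gets sampled along with the skin.

Third, I'll set the dose by multiplying the starting count by a multiplicity of infection of 500. That makes 4 × 10⁷ particles, so a 10 µL portion requires 4 × 10⁹ particles/mL.

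Fourth, I'll stir that portion gently into roughly 40 µL of gel right before treatment. Damp skin may support different growth, so I need matching gels with non-targeting particles and with none. I'll also give both particle types in saline, which tests the vehicle my colleagues have in mind.

Fifth, I'll anesthetize the mice, deliver the gel by positive-displacement pipette, and spread it to the edges of the colonized area. Each animal will recover singly in a bare cage with the gel still wet.

Finally, within each vehicle, I'll take the non-targeting mean log₁₀ CFU and subtract the targeting mean.

This approach is untested for this species and for non-replicating particles, and any benefit could partly reflect better retention. Still, if killing is poor, I'll find out whether the sites dried before asking for more particles or a new guide.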